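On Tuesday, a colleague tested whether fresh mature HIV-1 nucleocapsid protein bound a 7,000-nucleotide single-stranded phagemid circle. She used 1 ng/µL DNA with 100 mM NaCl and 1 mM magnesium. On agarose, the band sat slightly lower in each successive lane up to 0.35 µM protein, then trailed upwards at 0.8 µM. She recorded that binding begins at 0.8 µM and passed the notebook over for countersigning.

The entry needs correcting, because the descending bands already show binding. NCp7 draws each loose circle into a compact particle that travels faster despite its protein load. Her DNA contains about 3 µM nucleotides, so 0.35 µM is roughly one protein per nine nucleotides, where compaction should peak. The smear marks subsequent aggregation with excess protein. She should plot forward displacement from the free band and score smearing separately. Repeating the smeared reaction with both partners diluted equally should favour the fast band and would support this reading.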